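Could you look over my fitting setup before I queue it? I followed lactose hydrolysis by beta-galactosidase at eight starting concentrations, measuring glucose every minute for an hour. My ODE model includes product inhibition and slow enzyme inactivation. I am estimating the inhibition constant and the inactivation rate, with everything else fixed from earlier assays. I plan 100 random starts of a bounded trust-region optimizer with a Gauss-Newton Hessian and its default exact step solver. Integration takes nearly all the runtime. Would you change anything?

Keep the exact solver and run the fit as planned.

That choice deserves a second look when a model has many poorly determined parameters and an approximate Hessian. Exact steps then tend to yield fewer successful starts per gradient evaluation, probably because they follow curvature errors through many directions. The remedy is to confine each step to the plane of the gradient and Newton directions. Experience with this is mixed, so pilot both solvers from identical starts if you later free many more constants.

You are estimating only two parameters, however. Whenever those two directions differ, their plane is your entire parameter space, and both solvers are solving the same problem. There are no extra directions to exclude.

Set plausible finite bounds on both parameters and launch your 100 starts. Count the runs that finish within two negative log-likelihood units of the best, to confirm that it is found repeatedly. Then inspect the residuals and plot the likelihood over a grid to see whether inhibition and inactivation trade off against each other.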